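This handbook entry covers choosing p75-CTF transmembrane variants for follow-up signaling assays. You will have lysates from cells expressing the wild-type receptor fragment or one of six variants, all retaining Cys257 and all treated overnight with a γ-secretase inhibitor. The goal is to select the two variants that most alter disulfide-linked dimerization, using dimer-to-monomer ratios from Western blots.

1. **Inspect reductant-free lanes before ranking anything.** Without reductant, p75-CTF in lysates can smear heavily and show little monomer. Dividing by that faint band could send the wrong variants forward. If all lanes run cleanly, stay with this buffer.

2. **If they smear, begin with 1% β-mercaptoethanol.** This appears to remove the smear while preserving a Cys257-linked dimer band. Save 5% for reduced controls.

3. **Test the condition on one wild-type lysate.** Heat equal aliquots together at 0% and 1% final, then separate them on one gel so that diffusing reductant doesn't reach the control. Proceed if there is less smear and the band near 50 kDa keeps its strength.

4. **Give every variant the same buffer and heating.** Otherwise a difference in preparation could pass for an effect of the mutation. Record the final reductant concentration.

5. **Rank against wild type.** Some monomer at 1% could come from broken disulfides, so the ratios are relative measures. Divide dimer by monomer in each lane, and advance the two variants that differ most from identically prepared wild type.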